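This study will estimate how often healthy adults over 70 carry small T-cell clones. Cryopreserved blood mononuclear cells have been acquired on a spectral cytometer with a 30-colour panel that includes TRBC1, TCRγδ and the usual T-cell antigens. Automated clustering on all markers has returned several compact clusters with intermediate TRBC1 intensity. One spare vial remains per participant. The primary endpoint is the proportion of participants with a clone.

**Classification.** Intermediate clusters will initially be coded as indeterminate. TRBC1 staining without TRBC2 commonly creates dim subsets in people without T-cell disease, so counting these as clones would inflate prevalence.

**Population definition.** After γδ exclusion, clustering will be repeated with TRBC1 withheld. An algorithm given TRBC1 can produce uniformly stained clusters by construction.

**Confirmation.** Spare vials will be stained for both isoforms in one tube alongside the gating markers. Each candidate population must contain at least 200 events. Restriction is defined as a TRBC2:TRBC1 event ratio under 0.18 or over 5.7. Populations with weak or missing surface CD3 or TRBC will undergo cytoplasmic staining, and absence of both isoforms will be recorded as aberrant loss.

**Quality control.** Residual T-cells must resolve into two populations. Because the cutoffs rest on limited evidence, we will verify them using thawed controls on this instrument.

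**Endpoint.** Only demonstrated restriction will count as a T-cell clone of uncertain significance. Unresolved participants will be listed separately, with prevalence bounded by treating them first as negative and then as positive.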